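**Study guide: Collateral losses**

Biological functions share parts, so disabling one can disable its neighbour and make the first seem more important than it is.

The BRAF mutation R509H is used to ask whether a drug's effect requires this kinase to form pairs. It also weakens binding of some inhibitors, probably because the pairing surface and drug pocket are coupled.

Depleting Sec22b tests whether immune cells need deliveries from the endoplasmic reticulum to present antigen. It can also remove endosomes containing IRAP, possibly by misrouting, and losing that enzyme impairs presentation by itself.

**Apply it**

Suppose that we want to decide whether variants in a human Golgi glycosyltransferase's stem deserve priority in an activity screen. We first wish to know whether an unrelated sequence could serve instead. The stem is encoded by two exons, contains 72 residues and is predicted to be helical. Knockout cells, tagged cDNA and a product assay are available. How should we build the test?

Substituting a whole segment likewise risks an unintended loss.

| Change | Target | Also disturbed |
|---|---|---|
| R509H | Pairing | Drug binding |
| Sec22b depletion | Delivery | IRAP endosomes |
| Flexible stem | Native sequence | Spacing from the membrane |

If poor spacing lowers activity, we will overrate the sequence and may screen the wrong variants.

**What to do**

A 72-residue linker is not a length control, since extended chains span about 3.5 Å per residue against a helix's 1.5 Å. Both long and short linkers can lose activity that a roughly half-length one retains. This is a finding from one enzyme, which the analogies couldn't predict.

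Order glycine-serine linkers of about 4, 40 and 72 residues. Compare cellular product and activity per unit enzyme with wild type, and assess the need for native sequence from the most active replacement.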